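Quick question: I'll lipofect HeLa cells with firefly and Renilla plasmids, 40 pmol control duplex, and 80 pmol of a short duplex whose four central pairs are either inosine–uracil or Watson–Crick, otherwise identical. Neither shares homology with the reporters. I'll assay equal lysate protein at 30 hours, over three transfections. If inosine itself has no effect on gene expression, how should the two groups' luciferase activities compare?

Your delivery method was worked out for plasmids and well-paired, siRNA-like duplexes, and it relies mainly on their charge and on the RNA staying intact long enough to enter cells. Inosine leaves the backbone charge unchanged, and both groups receive 120 pmol of duplex, so competition with the plasmids for lipid should match. Four inosine–uracil pairs do weaken the centre, but assuming a typical length of about 20 base pairs, the Watson–Crick flanks should hold it together at 37°C. Even somewhat faster cleavage inside cells would only remove an RNA with no reporter target.

I also considered whether the sequence could repress a reporter through a short, microRNA-like match, which a homology search can miss. To separate your groups, that effect would have to differ between the duplexes. Such targeting depends mostly on nucleotides 2–8 of either strand, and at this length those lie in the shared flanks. The altered centre could change strand loading somewhat, but you would need both a functional chance match and a substantial loading difference. Seed effects are usually modest to begin with, so that combination is unlikely to produce a clear gap.

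You should expect firefly and Renilla activities per unit protein each to be about the same in the two groups, with ratios near 1 and ordinary transfection scatter of roughly 20–30%. Compare each luciferase separately, as your equal-protein design allows, because dividing firefly by Renilla would conceal any effect common to both.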